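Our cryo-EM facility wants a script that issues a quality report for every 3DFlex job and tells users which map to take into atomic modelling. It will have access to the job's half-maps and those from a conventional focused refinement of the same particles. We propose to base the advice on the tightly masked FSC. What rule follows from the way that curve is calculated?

A masked FSC compares only what the mask retains. It can therefore look clean while the unmasked curve shows spurious high-resolution correlation, as happens in some 3DFlex jobs. Regardless of mechanism, the script must plot both curves to Nyquist for both refinements, job by job, since specimens may differ.

If the unmasked curves are clean, recommend the better density. If only 3DFlex's plateaus or rises, suggest a practical route without advertising better models: build mobile regions into that map, filtered slightly coarser than their local resolution and well short of the onset, then build the rest and refine everything against the conventional map.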